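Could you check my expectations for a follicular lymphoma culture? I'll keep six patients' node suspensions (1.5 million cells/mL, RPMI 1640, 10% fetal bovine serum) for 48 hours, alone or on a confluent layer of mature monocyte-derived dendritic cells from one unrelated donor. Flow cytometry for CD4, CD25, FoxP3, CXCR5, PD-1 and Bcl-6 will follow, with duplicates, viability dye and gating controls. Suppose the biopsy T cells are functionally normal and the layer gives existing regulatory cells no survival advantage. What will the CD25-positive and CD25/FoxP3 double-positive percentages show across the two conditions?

CD25 and FoxP3 staining reports protein expression, which is not exclusive to regulatory cells. Conventional human CD4 cells raise CD25 within a day of activation, and some transiently express FoxP3 by 48 hours.

Mature dendritic cells from an unrelated donor supply foreign HLA class II and strong costimulation, making this a mixed leukocyte reaction. Roughly 1–10% of T cells typically recognise a mismatched donor, and a confluent layer gives them ample contact. There is little time for proliferation, but marker induction needs none. Resident regulatory cells may dampen the response, though they are unlikely to abolish it. A few percent of newly positive cells would be as large as a plausible regulatory effect, and would appear even without any true conversion. CXCR5, PD-1 and Bcl-6 cannot settle this, because activation also affects them.

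Both percentages should therefore be higher on the dendritic layer in most patients, despite equal regulatory cell survival. As a rough estimate, CD25-positive cells will rise by several percentage points or more, and double-positive cells by less. This would not demonstrate regulatory cell induction or support. Distinguishing those from alloactivation requires autologous dendritic cells or HLA class II blockade, with suppression assays or FOXP3 TSDR demethylation on sorted cells to establish regulatory identity.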